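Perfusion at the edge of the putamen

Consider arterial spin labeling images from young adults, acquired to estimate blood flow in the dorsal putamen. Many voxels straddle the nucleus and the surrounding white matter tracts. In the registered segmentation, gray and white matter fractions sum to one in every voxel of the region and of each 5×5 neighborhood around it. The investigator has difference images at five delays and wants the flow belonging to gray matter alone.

Beside sulci or ventricles, a partial volume regression needs a cerebrospinal fluid column, because label in the fluid would otherwise be credited to gray matter. Here, however, the two tissues fill every neighborhood. There is no fluid signal to misassign, and its column would contain only zeros.

The ordinary two-tissue model is therefore correct. At each delay, solve ΔM = pGM·mGM + pWM·mWM by least squares over each neighborhood, where p denotes tissue fraction and m pure signal. Then fit the usual kinetic model to mGM to obtain putamen flow.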